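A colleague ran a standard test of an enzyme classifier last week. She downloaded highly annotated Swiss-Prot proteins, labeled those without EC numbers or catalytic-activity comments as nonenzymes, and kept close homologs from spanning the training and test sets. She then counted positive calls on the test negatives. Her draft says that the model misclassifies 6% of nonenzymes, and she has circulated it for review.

The claim outruns the labels. Empty enzyme fields do not demonstrate a noncatalytic role, however full the entry, so some of those calls may be correct.

Working blind to predictions, she should use names, families, Gene Ontology terms and cautions to divide all negatives into explicitly annotated enzymes, likely enzymes, supported nonenzymes and uncertain cases. Inhibitors, pseudoenzymes and noncatalytic subunits need screening first. If the first two groups are flagged disproportionately, mislabeling probably contributes. She should add the supported-nonenzyme rate, alone and pooled with uncertain cases. Until then, the draft should say that 6% may overstate the error.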